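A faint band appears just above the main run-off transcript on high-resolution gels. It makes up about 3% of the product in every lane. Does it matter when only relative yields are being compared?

No. At a constant 3% of the product, it cancels out of relative yields and is smaller than ordinary pipetting error. It is most likely the same transcript with an extra nucleotide or two added at the end of the template, which is common in run-off reactions.

Draw one box around both bands, use the same box and background subtraction in every lane, and carry on. It would only deserve another look if its share began to vary between conditions, or if you needed RNA with an exact 3' end.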